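In a whole mouse embryo, a tendon gene's RNA can stain in the limb yet go undetected in the jaw, where frozen sections reveal it. The probe possibly penetrates dense facial tissue poorly, making the gene seem to start late.

Similarly, calcium dye injected beneath a living kidney's capsule loads proximal tubules but barely labels collecting ducts. Their cells look unresponsive, probably because the dye never arrives. In both cases, failed delivery can pass for biology.

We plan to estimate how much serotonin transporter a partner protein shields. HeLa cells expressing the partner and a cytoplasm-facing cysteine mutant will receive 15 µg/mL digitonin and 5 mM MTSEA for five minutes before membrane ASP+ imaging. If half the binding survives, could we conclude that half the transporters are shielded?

This reagent also has an obstacle to cross, and unreached targets look protected. MTSEA corresponds to the probe or dye, and the plasma membrane to the intervening tissue. About half the binding can survive this treatment without any partner, so the shielded pool could be imaginary.

Partial inhibition can mean insufficient permeabilisation, even with millimolar, nominally permeant MTSEA.

1. With and without the partner, titrate digitonin from zero past 25 µg/mL against 1 µM to 5 mM MTSEA.
2. Normalise to MTSEA-free cells at each dose, confirming that their membrane binding survives.
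3. Use the lowest dose giving maximal inhibition, and consider shielding only if a remainder persists as both agents increase.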